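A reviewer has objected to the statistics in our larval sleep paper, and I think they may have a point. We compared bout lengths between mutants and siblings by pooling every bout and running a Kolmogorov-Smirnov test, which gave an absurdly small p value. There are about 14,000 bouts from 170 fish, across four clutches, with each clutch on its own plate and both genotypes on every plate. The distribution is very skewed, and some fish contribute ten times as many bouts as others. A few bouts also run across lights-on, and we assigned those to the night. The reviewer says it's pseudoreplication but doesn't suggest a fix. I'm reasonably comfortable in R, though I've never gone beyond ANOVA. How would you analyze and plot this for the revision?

The reviewer is right, because bouts from one fish aren't independent. I'd reanalyze with one value per fish, which stays close to the ANOVA you know.

1. Calculate each fish's mean log bout length, separately for day and night. Logging handles the skew, and averaging stops prolific fish from dominating.

2. For each period, fit lm(mean_log ~ genotype + clutch). Clutch also accounts for plate, and four levels are best treated as a fixed effect. Check the residuals, then exponentiate the genotype coefficient and its confidence interval to report a ratio of geometric means.

3. Assign boundary bouts by when they began, keeping their full length, and confirm that excluding them leaves the conclusion unchanged.

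4. Plot one dot per fish, grouped by genotype with a panel per clutch, alongside the overall estimate. To show distribution shape, average the per-fish cumulative curves and get confidence bands by resampling fish within clutches.

5. Report bout number and total sleep per fish too, since these reveal whether sleep is reduced or fragmented.

If the reviewer wants every bout modeled, use lmerTest to fit lmer(log(duration) ~ genotype + clutch + (1 | fish)) for each period, with unique fish IDs. Expect a much larger p value either way. A consistent effect across all four clutches will be your most persuasive evidence.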